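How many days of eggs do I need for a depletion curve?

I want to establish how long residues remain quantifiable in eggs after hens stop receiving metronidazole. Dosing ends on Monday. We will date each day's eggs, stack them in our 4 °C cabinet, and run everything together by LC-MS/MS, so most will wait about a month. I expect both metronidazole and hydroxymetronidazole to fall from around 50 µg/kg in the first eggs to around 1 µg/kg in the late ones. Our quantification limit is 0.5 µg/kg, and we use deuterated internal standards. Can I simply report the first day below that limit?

Change the storage before deciding on the number of days. A month in that cabinet can remove roughly 60% of the parent and three quarters of the metabolite. Your curve would cross the limit too early, and you would credit the hens with clearing residues that actually vanished after laying. Unequal waiting times would also distort the slope. Neither internal standards added at extraction nor freshly spiked controls would warn you.

1. Freeze on each collection day. This matters most. Homogenise each egg separately, assay a portion straight away where possible, and put single-use aliquots at −20 °C. Both compounds hold for a month there, so run batches within that time or verify longer storage. Freezing later restores nothing.

2. If you cannot freeze, forecast the levels on analysis day. For one refrigerated month, multiply metronidazole by 0.40 and hydroxymetronidazole by 0.25. Your late eggs would contain about 0.4 and 0.25 µg/kg. For m months, 0.40^m and 0.25^m are only guesses, since first-order loss is unproven.

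3. Compare both forecasts with your limit, allowing for variation between eggs. Both miss 0.5 µg/kg, so you would need a more sensitive preparation, such as solid-phase extraction with concentration.

4. Spread matrix-matched calibrators from below the lowest forecast to above the starting level, perhaps 0.1 to 60 µg/kg, provided that range is validated.

5. While there is still time to switch methods, reassay replicate stored aliquots from your dosed hens against fresh standards. Stored result divided by initial result is your own retained fraction. The general factors are thinly supported and may vary with concentration or between shell eggs and homogenate.

6. Give the storage time and temperature for every point, and do not scale results up with these factors.

Keep collecting until fresh or promptly frozen eggs stay below the limit for both compounds on successive days. Refrigerated negatives cannot establish that endpoint.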